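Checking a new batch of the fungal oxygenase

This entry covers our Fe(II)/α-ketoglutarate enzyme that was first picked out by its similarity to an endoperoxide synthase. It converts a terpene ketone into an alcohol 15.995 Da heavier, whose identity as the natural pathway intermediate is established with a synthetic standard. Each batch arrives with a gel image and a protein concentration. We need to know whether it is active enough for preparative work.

Most people would reach for the standard iron-supplemented assay, and here that is right.

1. Consider whether a peroxide is involved. Free Fe(II) can rearrange endoperoxides without changing their mass, so those assays start without added iron. Our ketone and alcohol have no O–O bond to cleave.
2. Include the usual 100 µM FeSO₄ with substrate, α-ketoglutarate and ascorbate, because purification may leave some active sites empty.
3. Measure the alcohol against its standard, alongside an enzyme-free blank, so that the conversion can be credited to the batch.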